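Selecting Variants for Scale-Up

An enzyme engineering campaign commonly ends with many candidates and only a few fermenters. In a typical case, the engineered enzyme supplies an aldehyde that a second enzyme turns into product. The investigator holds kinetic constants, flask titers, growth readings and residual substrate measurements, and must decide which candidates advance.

The customary ranking by speed or substrate consumption overlooks aldehyde damage, which may emerge only at fermenter flux and can itself leave substrate behind. A much slower enzyme, unremarkable in flasks, can therefore produce more.

Use flasks only to exclude poor growth and clearly reduced titer. Order the remainder by v = kcat × S/(Km + S) at plausible substrate concentrations. Advance the slowest, the best producer, and one in the widest activity gap, with a wild-type control. Because the supporting evidence is slight, confirm any advantage through replication and fed-batch testing.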